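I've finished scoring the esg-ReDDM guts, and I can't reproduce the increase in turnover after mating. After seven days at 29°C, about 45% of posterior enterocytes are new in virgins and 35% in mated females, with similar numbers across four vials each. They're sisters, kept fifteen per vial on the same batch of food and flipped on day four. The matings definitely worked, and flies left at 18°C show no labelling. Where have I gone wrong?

The odd result is the virgins: 45% new enterocytes in a week is high for a resting gut, and could easily hide a mating response. You may have done nothing wrong in the scoring, and I'd consider these causes in order.

1. The virgins' food grew microbial slime, which drives turnover. Four days at 29°C allows plenty of growth, even with standard preservatives. Virgin vials can fare worse on the same batch, probably because there are no larvae churning the surface. That would affect all four vials alike. Flip both groups every day or two, including regular changes before the shift. If you find a film, also double the Nipagin (methylparaben) for both, for example from 1.5 to 3 g/L, matching the solvent. That's only a starting dose and can alter the microbiota, so check that surfaces stay clean and survival and egg laying remain normal.
2. The labelling window caught the wrong events. Guts are still growing for the first few days after eclosion, and for longer at 18°C, so an early shift records maturation. And if mating came well before the shift, some of the cells it induced will be unlabelled and count as old, lowering the mated percentage. Age everyone as virgins for a week at 18°C, shift together, and add males a day later.
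3. The scored fields aren't equivalent. Mating enlarges the gut, and turnover varies sharply along the posterior midgut. Locate the same part of R4 by landmarks, score blind, and count only large, RFP-positive, GFP-negative nuclei.

Before repeating, go back to your images. Patches of new cells with crowded, enlarged GFP-positive progenitors in virgins suggest damage, whereas wider mated guts with more unlabelled enterocytes suggest you missed the growth. If you still have the virgin vials, look for a glossy or sticky film, and for larvae, which would reveal a stray male.

Next, use the revised timing and compare virgin and mated females with daily flips (plus extra Nipagin if needed) versus day-four flips on the original food, keeping total flies per vial equal. Record each vial's surface at every flip. Dissect three and seven days after adding males. If cleaner food brings the virgins below the mated females, you probably have your explanation.

Also measure pH3 counts and gut width on day three. If those rise with mating but labelling still doesn't on clean food, the response is there and the tracing window needs adjusting. If they don't rise even on clean food, outcross the ReDDM stock to Canton-S and test the progeny.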